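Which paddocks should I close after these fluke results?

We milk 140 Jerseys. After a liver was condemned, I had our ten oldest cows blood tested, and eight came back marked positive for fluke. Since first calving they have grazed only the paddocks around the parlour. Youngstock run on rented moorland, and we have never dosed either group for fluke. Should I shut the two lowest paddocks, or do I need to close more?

Best answer: It is common to test old cows and blame the ground they are standing on, but antibodies do not say when infection happened. A few flukes surviving from the moor could keep many of your undosed cows positive years later. Eight positives could occur with perfectly safe paddocks.

Ring the lab for the actual S/P% figures. Before turnout, add some first-lactation cows and heifers that have had one summer out, then graph the figures by age. Send cow dung for coproantigen or egg counts too. Middling readings that sink with age and almost no eggs suggest a legacy of the moor. Old cows that all read high, with strong coproantigen and several passing eggs, suggest fresh infection.

That distinction has only modest evidence behind it, so check it at home. Pick cows that test negative in spring, graze them as normal, and retest blood at housing and dung in late winter. New positives implicate the paddocks, provided those cows had no other exposure, including while dry. If they stay clear, put your effort into the youngstock and look again after a particularly wet summer.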